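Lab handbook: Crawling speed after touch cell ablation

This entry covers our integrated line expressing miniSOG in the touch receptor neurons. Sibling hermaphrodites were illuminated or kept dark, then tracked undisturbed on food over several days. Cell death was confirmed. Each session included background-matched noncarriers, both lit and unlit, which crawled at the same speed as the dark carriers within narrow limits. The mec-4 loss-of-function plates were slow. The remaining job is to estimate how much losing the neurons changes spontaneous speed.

A comparison of lit and unlit siblings measures only what illumination adds. It understates the neurons' contribution when the unlit animals are already impaired, as can happen with miniSOG in touch cells. Both groups may then match because both are defective. Here, dark carriers crawl like transgene-free worms, and light alone changes nothing, so use the ordinary sibling comparison.

1. Record the baseline with the analysis. Write down dark carriers minus dark noncarriers, and lit noncarriers minus dark noncarriers, with confidence intervals. These differences are already known to be close to zero, and they are what justifies using siblings as the reference.

2. Note the recording conditions. Undisturbed hermaphrodites on food are suitable, whereas males or worms off food can conceal the lethargy that accompanies touch insensitivity. The slow mec-4 animals show that this assay can detect it.

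3. Calculate a mean speed for each plate. Worms on one plate share a lawn and a handling history, so treating them as independent would overstate precision.

4. Subtract dark carrier speed from illuminated carrier speed, with day as a blocking factor, and give a 95% confidence interval. This is the ablation effect. No replacement line is needed.

5. Read the estimate at face value. A clear decrease supports a role for the neurons in promoting crawling. A narrow interval around zero means that removing them has little effect under these conditions. A wide interval calls for more plates.

Keep this conclusion specific to our line. Reports of impairment in darkness are mixed across laboratories, and its cause and frequency are unsettled. Anyone introducing another line should track its dark carriers beside noncarriers before following this entry.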